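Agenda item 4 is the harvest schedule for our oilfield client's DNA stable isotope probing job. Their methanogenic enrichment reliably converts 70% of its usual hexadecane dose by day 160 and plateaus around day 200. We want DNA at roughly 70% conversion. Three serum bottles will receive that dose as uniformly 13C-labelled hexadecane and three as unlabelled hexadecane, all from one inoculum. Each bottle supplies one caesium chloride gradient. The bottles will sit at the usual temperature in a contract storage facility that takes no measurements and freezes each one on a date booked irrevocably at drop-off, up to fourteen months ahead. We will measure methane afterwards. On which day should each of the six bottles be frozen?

Start with what the 160-day figure describes: this culture growing on ordinary hexadecane. A shared inoculum, the usual dose and the usual temperature make it a good forecast for the unlabelled bottles. Freezing stops the culture and preserves its DNA, and methane stays in a well-sealed bottle, so measuring afterwards is sound. It just cannot rescue a badly chosen date.

The labelled hexadecane is meant to be the same food, only heavier, but we should check that. Bonds to carbon-13 react slightly more slowly, usually by a few percent at most. Alone, that would shift the harvest by days. However, the labelled compound is also a separately manufactured product, with its own trace impurities, and it will supply nearly all the degraders' carbon. These slow communities live on very little energy, so a modest handicap could lengthen their lag considerably. We have no timing for this material, and nobody will be watching.

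Now compare the two ways of being wrong. A late harvest lets label spread to organisms feeding on dead cells, which blurs the answer but still leaves heavy DNA. A harvest during the lag may leave nothing to find. Freezing all three labelled bottles on day 160 risks losing them together. Spreading them out sacrifices replication at one stage, but makes one useful gradient much more likely. The spread should run later, since there is little reason to expect faster growth.

The controls need not follow those dates. They show where each organism's DNA bands without label at a comparable stage, and delaying them would only take them past their plateau.

Freeze all three unlabelled bottles on day 160, and the labelled bottles on days 160, 230 and 330. Use the labelled bottle whose methane is nearest 70% conversion for the main comparison. I am confident of the control date. A substantial delay with labelled substrate is only a risk, but one we could not correct after drop-off.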